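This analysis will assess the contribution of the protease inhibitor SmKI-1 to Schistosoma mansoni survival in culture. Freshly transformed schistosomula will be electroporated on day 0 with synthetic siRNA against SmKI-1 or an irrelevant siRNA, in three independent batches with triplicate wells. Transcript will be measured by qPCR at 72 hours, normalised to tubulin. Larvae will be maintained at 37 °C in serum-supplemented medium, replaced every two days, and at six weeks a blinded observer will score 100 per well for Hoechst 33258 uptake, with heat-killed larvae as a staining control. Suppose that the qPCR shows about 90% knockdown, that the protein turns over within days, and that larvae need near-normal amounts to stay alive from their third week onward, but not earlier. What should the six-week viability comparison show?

A single siRNA dose, checked only at 72 hours, has to act on a requirement that begins in week three. In rapidly dividing mammalian cells, silencing would have faded by then. Cultured schistosomula, however, grow slowly and dilute the siRNA little, and their silencing commonly lasts for weeks. Because they need near-normal SmKI-1, even partial recovery from 90% knockdown would leave them short, and the original protein will be long gone. We therefore expect a higher proportion of Hoechst-positive, dead larvae in SmKI-1 wells than in irrelevant-siRNA wells at six weeks. With batch as the replicate and heat-killed larvae staining positive, a consistent difference will indicate that SmKI-1 supports survival in culture.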